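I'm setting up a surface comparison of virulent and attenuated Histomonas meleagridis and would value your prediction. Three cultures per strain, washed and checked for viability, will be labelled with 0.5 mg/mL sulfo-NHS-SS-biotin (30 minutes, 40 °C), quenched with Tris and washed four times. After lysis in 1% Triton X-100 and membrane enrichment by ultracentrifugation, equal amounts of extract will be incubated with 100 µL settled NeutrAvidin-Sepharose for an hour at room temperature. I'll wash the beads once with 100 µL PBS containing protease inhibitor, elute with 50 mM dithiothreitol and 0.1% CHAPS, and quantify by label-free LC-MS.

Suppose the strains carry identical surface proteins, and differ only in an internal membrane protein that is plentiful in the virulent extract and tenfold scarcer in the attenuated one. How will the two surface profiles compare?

Surface biotinylation relies on the reagent staying outside the cell and on untagged protein being removed before elution. The first condition is usually met by labelling mammalian cells in the cold. Histomonas is an actively feeding protozoan, and 30 minutes at 40 °C permits uptake into vesicles, as well as entry into any damaged cells. Some internal labelling is plausible, although its importance depends on where this protein sits, and the viability check limits the contribution from dead cells.

The second condition is the more serious problem. The four washes after quenching remove free reagent, but they precede lysis and do nothing to remove internal proteins. That task falls to one 100 µL wash of 100 µL of settled beads. Sepharose is mostly liquid by volume, so a single equal-volume wash might leave roughly a third to a half of the unbound protein held in the bed. Hydrophobic membrane proteins can also stick to the beads, and detergent-free PBS removes them poorly. Dithiothreitol cleavage adds little selectivity here, since trapped protein diffuses into any elution buffer and CHAPS helps release adsorbed material. Even 1% carryover of a plentiful protein could rival a true surface protein, and the expected carryover is greater.

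This background does not cancel between strains. It follows each protein's abundance in the extract, so equal loading preserves the difference and replicates reproduce it.

The profiles will therefore look different despite identical surfaces. The internal protein will most likely appear as a surface protein enriched in the virulent strain, by up to about tenfold, or as virulent-specific if it falls below detection in the other. The beads need repeated washes of ten or more bed volumes, including detergent and high salt. Unbiotinylated controls from both strains should be processed identically, with candidates required to show enrichment over them. Cold labelling, if tolerated, and staining of intact cells would then test surface exposure.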